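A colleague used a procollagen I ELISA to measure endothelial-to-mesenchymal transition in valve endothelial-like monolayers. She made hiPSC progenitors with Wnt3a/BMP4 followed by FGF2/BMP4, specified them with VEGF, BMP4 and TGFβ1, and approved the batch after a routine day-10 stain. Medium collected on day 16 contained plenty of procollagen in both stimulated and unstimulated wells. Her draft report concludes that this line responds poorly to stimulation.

The conclusion needs evidence that the unstimulated cells were still endothelial when their medium was collected. Cultures specified this way can stain convincingly and then slide into a collagen-producing mesenchymal state, with BMP4 and TGFβ1 the likely drivers. That would mask a real response.

I recommend repeating the experiment with both factors omitted from specification. She should seed day-4 progenitors on Matrigel at 100,000 cells/cm², with 10 µM Y27632 for the first day, in E6 containing 100 ng/mL VEGF-165, renewed every other day. Controls need that same dose right through day 16. From day 10, stimulated wells should exchange VEGF for 100 ng/mL FGF2 plus 50 ng/mL TGFβ1.

The evidence is narrow and reports from different labs conflict, so she must validate her line. After collecting medium, she should examine controls for cobblestone shape, PECAM1 and nuclear NFATC1, and confirm that COL1A1, POSTN, CDH2 and TWIST1 have not climbed markedly since day 10. Only then would a small difference in procollagen per cell suggest poor responsiveness.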